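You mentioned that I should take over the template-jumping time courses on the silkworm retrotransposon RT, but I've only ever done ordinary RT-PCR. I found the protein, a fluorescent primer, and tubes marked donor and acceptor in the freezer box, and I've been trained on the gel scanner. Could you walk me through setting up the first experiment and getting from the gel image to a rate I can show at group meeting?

Start with one time course at a single acceptor concentration, plus a no-acceptor control. The enzyme extends the labeled primer to the end of the donor, then jumps to the acceptor's 3′ end and continues, so you are measuring the appearance of a longer band. There is no amplification.

Look up the oligo sequences first to predict band sizes and check whether the acceptor is 3′ blocked, which prevents it from priming. These are starting conditions, so use any recorded for this protein prep instead.

1. Using RNase-free reagents, anneal primer with a 1.2-fold excess of donor at 80 °C for 2 minutes and cool slowly, protected from light.
2. Prepare 50 µL with final concentrations of 20 nM duplex, 200 nM enzyme, 500 nM acceptor, 20 mM Tris pH 7.5, 150 mM KCl, 2 to 5 mM MgCl2 and 1 mM DTT. Include no-acceptor and no-enzyme reactions.
3. Warm for 5 minutes at 37 °C, take a zero sample, and start with 250 µM of each dNTP.
4. At 0.5, 1, 2, 5, 10, 20 and 40 minutes, move 5 µL into prealiquoted tubes containing 5 µL of 50 mM EDTA and 0.5% SDS.
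5. Digest with 0.2 mg/mL proteinase K for 20 minutes at 50 °C, add two volumes of formamide, and heat at 95 °C for 3 minutes. Keep tracking dye in a spare lane, since it can fluoresce.
6. Run a 10 to 15% urea polyacrylamide gel and scan without saturation.
7. Subtract background and calculate jumped/(jumped + donor-length), counting multiple jumps as jumped. Acceptor-dependent bands are your products, as the enzyme can also jump onto spare donor. If the no-acceptor lane has signal at your product's size, treat the fraction as an upper bound on jumping to acceptor until the band is sequenced.
8. Fit fraction = A(1 − exp(−kt)).

Show the gel, curve, observed rate k and plateau A, ideally from three runs. If donor copying is comparably slow, k reflects both steps. If jumping is mostly finished by the first point, sample earlier or lower the temperature.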